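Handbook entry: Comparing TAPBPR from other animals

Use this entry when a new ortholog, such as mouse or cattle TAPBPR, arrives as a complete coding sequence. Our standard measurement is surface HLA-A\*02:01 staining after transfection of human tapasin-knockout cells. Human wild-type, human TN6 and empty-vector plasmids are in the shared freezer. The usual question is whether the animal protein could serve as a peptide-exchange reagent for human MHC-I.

1. Put every luminal domain, including the controls, on the HLA-G transmembrane anchor for surface delivery. With its native anchor and tail, even human TN6 rescues despite losing binding to folded MHC-I, probably through chaperoning of nascent molecules.
2. Calculate (sample − vector)/(human wild type − vector) from the chimeras' HLA staining. Require wild-type rescue and TN6 near zero, since otherwise the signal cannot indicate editing.
3. Measure total and surface TAPBPR, and test purified ectodomains before rejecting an ortholog, because an active editor can fail to rescue.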